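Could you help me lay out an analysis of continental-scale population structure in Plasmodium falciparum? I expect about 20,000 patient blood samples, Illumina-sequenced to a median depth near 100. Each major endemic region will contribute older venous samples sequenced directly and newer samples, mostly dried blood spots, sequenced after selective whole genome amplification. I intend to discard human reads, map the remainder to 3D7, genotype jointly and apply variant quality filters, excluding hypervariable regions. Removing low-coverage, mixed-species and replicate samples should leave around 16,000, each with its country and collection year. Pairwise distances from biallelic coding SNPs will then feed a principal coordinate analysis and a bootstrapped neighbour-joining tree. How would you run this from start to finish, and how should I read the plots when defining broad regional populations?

Let's follow a sample through. Anticoagulants, leukocyte filters, paper and storage mainly affect DNA yield or length, which we catch as poor coverage. Selective primers and phi29 polymerase make depth uneven and can drop minority clones. Could that create false populations? It would need consistent miscalls at many SNPs, rivalling continental differences. At roughly 100-fold depth in filtered coding sequence, we mostly get missing calls instead, and every region contributes both preparations. Any effect should be small.

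Mixed infections are our other concern, because they pull samples towards their regional centre. That blurs fine relationships but rarely changes the continent.

So we run it as planned. We remove human reads, map with BWA-MEM, mark duplicates, genotype jointly with GATK and keep quality-filtered biallelic coding SNPs in the core genome. After sample exclusions, we retain sites well called in both preparations, calculate distances from within-sample allele frequencies and divide by the number of jointly called sites. We then run the ordination and tree, bootstrapping genomic blocks. We colour the plots by country, year and method, and repeat with near-identical clones thinned.

We should expect Africa and Asia to separate first, with South America and Oceania distinct, South Asia intermediate and gentler gradients across Africa. Expanded drug-resistant Southeast Asian lineages may claim an axis of their own, and African branches will look star-like with weak support. We define regions where geography, ordination and tree agree, and read the branches as similarity, since this parasite recombines.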